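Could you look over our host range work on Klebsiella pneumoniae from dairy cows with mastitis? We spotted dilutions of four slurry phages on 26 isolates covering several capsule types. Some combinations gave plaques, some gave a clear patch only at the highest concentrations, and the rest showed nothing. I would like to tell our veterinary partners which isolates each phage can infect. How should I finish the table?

Enter the combinations with plaques as hosts and leave the others open. A patch can clear without phage multiplication, and a phage that does nothing on agar may multiply in broth. This happens in Acinetobacter baumannii. Klebsiella's variable capsules make it plausible there too, but you will need to check, since some bacteria look more susceptible on agar.

1. Give each phage an indicator, meaning an isolate on which it forms countable plaques.
2. For every open combination, inoculate three 6 ml LB cultures with overnight growth at 1:100 and phage at about 10^4 PFU/ml.
3. Add known-host, phage-only and bacteria-only controls.
4. Shake at 37°C for three days, transferring 1:100 daily.
5. Filter samples taken before each transfer and at the end. Titre them on the indicator, because the test isolate's lawn could hide the progeny.

Two transfers reduce the input to about 1 PFU/ml. Detectable titres far above that, with clean controls, show replication in liquid. If the phage vanishes while thriving on its known host, report no infection detected. Give your partners separate agar and broth columns.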